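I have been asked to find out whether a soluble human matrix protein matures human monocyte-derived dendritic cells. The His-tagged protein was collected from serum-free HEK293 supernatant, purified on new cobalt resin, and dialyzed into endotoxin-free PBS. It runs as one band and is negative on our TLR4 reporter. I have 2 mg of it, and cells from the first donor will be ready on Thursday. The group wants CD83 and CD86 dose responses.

Dendritic cells respond to bacterial products that accompany a recombinant protein, including ones a TLR4 reporter cannot see. That matters for protein from E. coli, even lipid IVA strains such as ClearColi, where lipoproteins are the likely culprits. With such material I would use polymyxin B resin despite a negative TLR4 result, then check it on CD14-rich monocytic reporters.

This batch, though, was secreted by HEK293 cells and purified on unused resin. There was no bacterial host to contribute lipoproteins. Polymyxin treatment would cost time and possibly protein for no expected benefit, so I will run the ordinary assay.

On Thursday I will plate immature cells and add a dilution series of the protein, with matched buffer as the negative control and ultrapure LPS as the positive control. After 24 to 48 hours I will stain for viability, CD83 and CD86, gate on live single cells, and compare each dose with that donor's buffer wells. I will repeat this with further donors before drawing a conclusion.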